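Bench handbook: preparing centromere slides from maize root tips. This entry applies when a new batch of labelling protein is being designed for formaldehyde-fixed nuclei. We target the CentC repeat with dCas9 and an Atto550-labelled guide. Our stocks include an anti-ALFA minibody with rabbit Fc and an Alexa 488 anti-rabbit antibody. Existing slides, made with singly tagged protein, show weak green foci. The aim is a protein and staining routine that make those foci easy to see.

1. Put six ALFA tags on each terminus, with a final histidine tag. This choice matters most, because signal scales almost proportionally from three to twelve tags. A cautious 3+3 design loses about half.
2. Stop there, since 12+12 stains more weakly and raises background.
3. Join copies with five-residue glycine-serine linkers to match the established construct. They contribute no measurable brightness themselves.
4. Bind the complex, wash, post-fix and block as usual.
5. Apply minibody at 1:500 in 1% BSA/PBS for one hour at 37°C in a humid chamber. Wash three times for five minutes in PBS to remove unbound reagent.
6. Apply secondary at 1:100 for one hour at 37°C, since the gain relies on two-layer detection. Wash, dehydrate, air-dry and mount with DAPI.
7. Confirm that green and red foci coincide, and titrate both antibodies against a no-guide slide, because these dilutions are not proven optimal.
8. Compare new and old proteins at equal concentration, using background-subtracted green divided by background-subtracted red and also raw brightness. The supporting evidence covers only one plant repeat.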